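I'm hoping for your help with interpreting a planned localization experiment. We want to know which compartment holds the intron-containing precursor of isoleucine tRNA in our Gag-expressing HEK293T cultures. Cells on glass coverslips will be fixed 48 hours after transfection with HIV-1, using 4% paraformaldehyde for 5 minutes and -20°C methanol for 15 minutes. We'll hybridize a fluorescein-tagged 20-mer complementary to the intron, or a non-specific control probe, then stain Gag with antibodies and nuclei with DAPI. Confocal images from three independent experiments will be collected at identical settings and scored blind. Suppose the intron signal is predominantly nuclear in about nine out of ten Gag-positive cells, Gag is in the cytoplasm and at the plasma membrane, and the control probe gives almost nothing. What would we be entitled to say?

I start with what makes the fluorescence, which is probe retained wherever its complement is accessible, plus any sticking or autofluorescence. If the target were absent, I would expect something like the nearly blank control. That control also argues against bleed-through from DAPI or the Gag stain. The tRNA genes contain the same sequence, but a few undenatured loci binding one fluorescein each could not give a substantial nuclear signal. Excised intron could bind too, though it would have to outnumber the precursor and occupy a different compartment to reverse the reading. Such introns are generally short-lived, so I think that unlikely.

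Could a cytoplasmic pool be hidden? Small RNAs can wash out after brief fixation, and a diffuse signal is harder to see than a concentrated one. But crosslinking comes before the methanol, and reversing the result would require most of the precursor to be cytoplasmic and selectively lost or missed. A minor pool could escape detection, but I have no reason to expect a dominant one, particularly for an RNA that is made and begins its processing in the nucleus.

I also wonder whether HIV-1 expression might itself move the precursor. That would matter for a claim about untreated cells, but your question concerns Gag-expressing cultures, and you are scoring Gag-positive cells directly. Even a large shift would be part of the state you want to describe.

I think you would be entitled to say that, 48 hours after transfection, the intron-containing isoleucine tRNA precursor, as detected by intron hybridization, is predominantly nuclear in about 90% of Gag-positive HEK293T cells, while Gag is cytoplasmic and at the plasma membrane. The 90% is a proportion of cells and does not measure the share of molecules in the nucleus. The result leaves room for a small or transient cytoplasmic pool, and you would need a mock-transfected comparison only if you wanted to say whether HIV-1 changes the distribution.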